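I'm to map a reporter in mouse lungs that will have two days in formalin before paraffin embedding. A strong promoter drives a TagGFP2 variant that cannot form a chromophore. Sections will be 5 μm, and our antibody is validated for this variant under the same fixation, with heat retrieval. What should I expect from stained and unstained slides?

The obvious worry is epitope masking, but the antibody's validation covers that.

More interesting is that an abundant target is going through harsh processing, which often leaves enough to detect, much as acetylated sugars on proteins survive electrophoresis and blotting. Ordinary TagGFP2 can stay visible in paraffin sections of lung, so I would normally dewax, rehydrate, mount with DAPI and look, checking against a stained neighbour because labs' results differ.

But fluorescence can only survive if it existed, and this variant never had any. Unstained slides should show just tissue autofluorescence, while stained slides should reveal the expressing cells. I'll go straight to retrieval and immunostaining, with the usual reporter-negative control.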